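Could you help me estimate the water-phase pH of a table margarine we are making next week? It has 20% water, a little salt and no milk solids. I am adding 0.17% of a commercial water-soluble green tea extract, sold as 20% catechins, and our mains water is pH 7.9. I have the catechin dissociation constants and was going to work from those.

Plan provisionally for about pH 4.3. Those constants ignore four fifths of the powder, which may contain acid added to stabilise the catechins, so they can put you two or more units too high. My figure rests on one product, and yours needs checking. Look for acidulants on its specification, then divide the dose by the water fraction, which gives 8.5 g/L. Dissolve 0.85 g of your lot in 100 mL of your mains water, measure the pH and use that reading as your prediction.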